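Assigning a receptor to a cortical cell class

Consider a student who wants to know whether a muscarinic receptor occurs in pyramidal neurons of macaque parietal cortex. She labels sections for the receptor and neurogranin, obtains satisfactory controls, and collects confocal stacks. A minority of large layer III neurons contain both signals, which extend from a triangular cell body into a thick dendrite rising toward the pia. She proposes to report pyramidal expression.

A hasty report can mistake probable interneurons for pyramidal cells when identity rests on SMI-32, which also stains some large multipolar neurons. A small double-labeled population then needs checks of shape and an independent principal-cell marker before it receives even a tentative name. Here, however, the counterstain is neurogranin, itself such a marker, and the cells have visibly pyramidal form. The SMI-32 ambiguity never arises. The student should count the double-labeled cells in the normal way and report that a subset of pyramidal neurons in the sampled area expresses the receptor.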